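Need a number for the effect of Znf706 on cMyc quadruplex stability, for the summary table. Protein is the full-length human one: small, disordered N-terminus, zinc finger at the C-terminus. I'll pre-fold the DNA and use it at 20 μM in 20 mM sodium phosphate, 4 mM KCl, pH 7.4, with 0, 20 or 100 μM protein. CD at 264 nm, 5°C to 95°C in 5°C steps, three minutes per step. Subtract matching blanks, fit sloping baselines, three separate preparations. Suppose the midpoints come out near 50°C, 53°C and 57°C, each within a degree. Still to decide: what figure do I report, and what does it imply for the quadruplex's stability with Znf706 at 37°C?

Report an apparent ΔTm of +7°C at 100 μM Znf706 (5:1 protein to DNA) and +3°C at 20 μM (1:1), relative to 50°C for DNA alone. Give the spread across preparations and specify the buffer, including 4 mM KCl. Znf706 stabilises the quadruplex, consistent with preferential binding to the folded form.

Could heating inactivate the protein before the DNA melts? If binding had been lost by then, all three midpoints would sit near 50°C. Instead, the shift exceeds the scatter and grows with concentration, so the protein is still acting through the transition. Partial loss of binding would tend to shrink the shift, leaving the conclusion intact. Protein contributes little CD at 264 nm, and the blanks cover that.

At 37°C, expect stabilisation in the same direction. The DNA is already 13°C below its midpoint and mostly folded, roughly 90% or more for a typical quadruplex transition, so the protein will mainly reduce the small unfolded fraction. Enter the shifts as melting temperatures, rather than as a free energy at 37°C.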